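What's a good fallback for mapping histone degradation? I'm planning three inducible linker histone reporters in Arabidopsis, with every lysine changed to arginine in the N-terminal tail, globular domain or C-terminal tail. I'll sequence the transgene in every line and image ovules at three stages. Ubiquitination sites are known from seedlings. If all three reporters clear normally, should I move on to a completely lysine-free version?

Best answer. Sequencing every line takes care of the obvious suspicion, a mixed-up construct. Look instead at what your fallback does: it answers a failed batch of changes with a bigger batch. Where one alteration can obscure another, adding more may simply preserve the problem.

For this histone, swapping all the globular lysines can give normal clearance while swapping just one gives persistence. The heavily substituted protein may be unstable, although the reason is unsettled. A lysine-free version, or add-backs built on it, risks the same masking, and you might decide that lysines don't matter.

Go smaller, and keep the candidates from all three negative blocks. Mutate the best-supported seedling sites individually on the wild-type sequence, and make one small set, which can span domains but should change few globular residues. Compare brightness with wild type before clearance begins, as loss of an already faint reporter means little. If no single mutant persists, try small combinations next.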